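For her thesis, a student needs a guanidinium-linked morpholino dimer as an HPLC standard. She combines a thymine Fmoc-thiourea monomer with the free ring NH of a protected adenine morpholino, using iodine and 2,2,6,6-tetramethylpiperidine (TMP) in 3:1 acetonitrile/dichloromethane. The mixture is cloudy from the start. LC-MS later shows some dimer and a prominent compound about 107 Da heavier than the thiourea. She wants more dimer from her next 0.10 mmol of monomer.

**Question 1. What is the heavier compound, and why did it form?**

Its mass fits the TMP adduct, expected at thiourea + 107.16 Da. Iodine and base convert the monomer to a carbodiimide, which is then attacked by an amine. TMP looks too crowded to take part, and it causes no such trouble with primary amine partners. Yet it is a secondary amine, and it competes with the morpholino NH well enough that its adducts are the chief side products.

**Question 2. Should she simply use less base?**

No. Whatever TMP remains will still compete. She should switch to N-ethylmorpholine (NEM), which has no NH and cannot end up as a stable guanidine. She should also resist rationing it for the sake of Fmoc, because this mild base leaves Fmoc intact and gives more product in large excess. DABCO also promotes the coupling, but it forms a dark brown precipitate with iodine.

**Question 3. How should she run and assess the next reaction?**

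She should use dry dichloromethane alone, because the thymine thiourea does not dissolve in her original mixture. She dissolves the adenine morpholino (0.11 mmol) in 2–4 mL, adds iodine (0.12 mmol, 30 mg), and follows with NEM (1–2 mmol, 127–253 µL). The thiourea (0.10 mmol) goes in last. She stirs at room temperature, checks at 15, 30 and 60 minutes, and carries on until it is used up. She then removes the solvent, extracts with ethyl acetate, washes with aqueous thiosulfate, concentrates and purifies.

Consumption alone does not prove coupling. She should find the dimer at a neutral mass of thiourea + amine − 33.99 Da, and also look for urea (thiourea − 15.98 Da) and Fmoc loss (−222.07 Da). The quantities, times and wash are suggestions, so she should compare roughly 5, 10 and 20 equivalents of NEM on a small scale and keep the loading at which the yield flattens.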